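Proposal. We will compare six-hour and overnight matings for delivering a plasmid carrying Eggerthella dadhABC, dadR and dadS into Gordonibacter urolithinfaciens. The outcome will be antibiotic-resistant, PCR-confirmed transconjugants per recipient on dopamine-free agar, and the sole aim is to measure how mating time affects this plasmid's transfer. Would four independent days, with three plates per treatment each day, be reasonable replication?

Review. This insert separates an enzyme from most of its cluster, which matters whenever a result depends on the enzyme working. Unlikely-looking neighbours can be essential, probably for making or supplying it. Indeed, without dadhD–H these cells will not dehydroxylate dopamine, and no replication would rescue an activity assay.

Your endpoint, though, is the arrival of DNA. Neither the resistance marker nor the PCR depends on dehydroxylation, and both treatments use the same plasmid. Keep the construct as it is.

Four days is a reasonable start for detecting a large difference. Run both mating times from the same starting cultures each day, average the three plates, and compare log transfer frequencies as four pairs, reporting the ratio with its confidence interval.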